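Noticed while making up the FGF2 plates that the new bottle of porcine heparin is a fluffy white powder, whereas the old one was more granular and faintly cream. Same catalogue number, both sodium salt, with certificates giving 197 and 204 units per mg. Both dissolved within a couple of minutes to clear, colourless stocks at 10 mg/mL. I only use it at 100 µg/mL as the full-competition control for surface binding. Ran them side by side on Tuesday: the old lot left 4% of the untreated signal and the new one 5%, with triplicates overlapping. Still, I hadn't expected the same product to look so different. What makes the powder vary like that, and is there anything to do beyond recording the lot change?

The difference almost certainly comes from how the heparin was dried and milled. Freeze-drying tends to give a light, fluffy solid, while solvent precipitation followed by drying gives denser granules, and finer particles look whiter because they scatter more light. A faint cream tint reflects traces of coloured material from the tissue and the extent of bleaching. Both appearances are normal for heparin sodium.

Nothing is wrong here, and your side-by-side comparison was the right check. The potencies differ by less than 4%, both lots dissolve cleanly, and 4% versus 5% residual signal with overlapping triplicates is equivalent for your purpose. At 100 µg/mL you are well above what is needed to compete FGF2 off the surface, so small lot differences won't matter.

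Record the lot number, changeover date and Tuesday's result, and carry on with the new bottle. Keep it tightly capped and dry, since heparin takes up moisture.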